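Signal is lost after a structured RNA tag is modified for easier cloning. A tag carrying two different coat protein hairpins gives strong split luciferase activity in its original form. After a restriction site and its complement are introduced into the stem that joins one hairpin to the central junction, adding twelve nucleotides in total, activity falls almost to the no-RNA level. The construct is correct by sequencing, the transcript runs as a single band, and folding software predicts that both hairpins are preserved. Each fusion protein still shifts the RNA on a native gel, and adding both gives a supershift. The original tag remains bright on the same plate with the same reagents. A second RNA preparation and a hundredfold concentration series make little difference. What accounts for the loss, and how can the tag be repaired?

The insertion has most likely rotated one hairpin out of position. The twelve nucleotides pair with each other to add six base pairs, which lengthen an RNA helix by about 1.7 nm and, at about 33 degrees per pair, turn its end by nearly 200 degrees. Both proteins still bind, as the supershift shows, but the luciferase halves now face away from each other.

I would try these repairs in order:

1. Restore the original stem length. Let the restriction site replace six existing base pairs, preserving those next to the junction and the coat protein recognition motif.
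2. If the stem is too short for that, extend the insertion to a full helical turn. Junction geometry makes the angle approximate, so test total additions of 9, 10, 11 and 12 base pairs (18 to 24 nucleotides). Recovery may be partial because the hairpin sits farther out.

Lengthening the flexible protein linkers by 10 to 15 residues is unlikely to overcome a half turn, so save that for fine-tuning once the orientation is right.

Compare the variants with both existing tags at one RNA concentration. Recovery near 11 added base pairs strongly supports rotation, because distance alone would make longer stems dimmer still. If even the original length stays dark, the new sequence may be altering the junction, so move the site outward or choose another.

The safest fallback is the original tag, with cloning sites outside the fold or with scarless Golden Gate assembly for swapping hairpins.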